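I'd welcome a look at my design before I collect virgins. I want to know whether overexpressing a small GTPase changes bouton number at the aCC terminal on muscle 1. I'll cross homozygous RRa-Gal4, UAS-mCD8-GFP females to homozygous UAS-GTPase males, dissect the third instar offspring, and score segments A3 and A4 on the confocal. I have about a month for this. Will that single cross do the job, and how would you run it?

Yes, that cross will do it. This driver causes trouble when someone needs RP2 in third instars: one copy of the driver-GFP chromosome labels essentially only aCC, and it takes two to see RP2 on muscles 2, 9 and 10. Labs differ on that pattern, so anyone studying RP2 should compare both dosages in their own stock. You are scoring aCC on muscle 1, where one copy is enough for both labeling and manipulation. Whatever accounts for RP2's faintness, it doesn't alter your design.

Here is how I would proceed.

1. Set up your experimental cross with virgin driver females and UAS-GTPase males.
2. On the same day, cross females from that driver stock to w1118 males. Their offspring are the right control because they also have one driver and one reporter. Larvae taken directly from the homozygous stock would have double the dosage.
3. Rear several vials of each cross at 25°C on the same batch of food. Keep the density similar, since crowding affects larval growth.
4. Pick wandering third instars of comparable size. Fillet and fix both genotypes in the same session, and stain them together for GFP and HRP.
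5. Find muscle 1 in A3 and A4 and identify the green aCC terminal. Use HRP to see the full innervation and GFP to tell which boutons belong to your neuron.
6. Acquire stacks at identical settings, code the filenames, and count boutons without knowing the genotype. Record muscle area too, so that you can allow for differences in size.
7. Average the terminals within each larva and compare genotypes with the animal as the unit.

Report the outcome as the effect of overexpression on the aCC terminal. There is no need to spend your month building a two-copy stock, so start both crosses as soon as you have virgins.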